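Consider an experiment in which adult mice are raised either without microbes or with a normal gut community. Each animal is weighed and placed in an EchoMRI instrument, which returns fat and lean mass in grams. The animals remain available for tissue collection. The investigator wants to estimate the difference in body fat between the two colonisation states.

Simply subtracting the group means would tend to make germ-free mice look fatter than they are. To see why, write each reading as

R = F + pC,

where F is true fat, C is caecal mass and p is the fraction scored as fat. The difference in mean R is the true difference plus the difference in mean pC. Since C is about 3 g without microbes and 0.5 g with them, that term does not cancel, and F is only 2–4 g.

Because p varies between animals, no constant removes it. Correcting body weight never touches R. Excising the caecum and rescanning introduces a new error, which can raise conventional readings.

We therefore need a primary outcome containing no C: dissected fat. One worker weighs the mouse and removes and weighs the telltale caecum. Another, blinded, weighs interscapular brown, inguinal white and visceral white depots cut to fixed boundaries. For each, fit

depot mass = intercept + group effect + slope × (body mass − C).

The group effect indexes the adiposity difference. Support for the error model is limited, so plot R against summed depots and look for a germ-free excess.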